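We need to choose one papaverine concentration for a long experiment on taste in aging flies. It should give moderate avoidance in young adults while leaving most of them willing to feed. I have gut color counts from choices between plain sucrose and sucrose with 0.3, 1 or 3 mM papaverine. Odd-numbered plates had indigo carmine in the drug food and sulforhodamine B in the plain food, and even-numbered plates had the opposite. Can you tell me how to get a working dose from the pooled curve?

Build the curve from the even-numbered plates only. Papaverine reduces the visibility of indigo carmine as time passes, so on the odd plates, flies that ate only the drug may have been scored as empty, and flies that sampled both foods as red. Pooling could make a weak dose look adequate, or make a suitable dose seem to suppress feeding.

For each even plate, divide colored flies by total flies and require at least 50%. Calculate (red − blue)/(red + blue + purple) for those that pass. Plot both quantities against concentration, noting any failed plates, and choose a dose with a moderately negative index and participation comfortably above the cutoff.

Do not try to rescue the odd plates. Their mixed feeders cannot all be identified, and the fading is known only qualitatively, with no correction factor at any dose.

If too few plates remain, run more. For those and the entire aging experiment, keep papaverine in red and plain sucrose in blue. Include red-versus-blue sucrose controls at each age to measure dye preference.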